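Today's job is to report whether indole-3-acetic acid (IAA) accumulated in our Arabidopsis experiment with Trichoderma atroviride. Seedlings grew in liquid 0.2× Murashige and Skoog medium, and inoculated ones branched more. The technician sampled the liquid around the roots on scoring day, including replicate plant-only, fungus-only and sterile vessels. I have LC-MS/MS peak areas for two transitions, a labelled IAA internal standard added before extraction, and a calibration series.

I should calculate the concentrations from the calibration series and compare the treatments as usual. I will check retention times and transition ratios, divide each IAA area by its internal standard area, and convert that ratio to a concentration in the original liquid. Each vessel counts as one replicate, and anything below the quantification limit gets flagged.

I would want new cultures if someone had measured IAA in potato dextrose broth and used it to explain roots grown in dilute salts. A strain that produces well in rich medium can yield nothing detectable in plant medium, even with tryptophan. But these samples are the very liquid that bathed the roots, collected when branching was scored, so I am not extrapolating between media. The two transitions and labelled standard also address identity, which position on a chromatography plate would leave uncertain.

If co-cultures contain more IAA than plant-only vessels, I will report that it accumulated with inoculation and show the fungus-only values alongside. Which partner made it, and whether it caused branching, are separate questions.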